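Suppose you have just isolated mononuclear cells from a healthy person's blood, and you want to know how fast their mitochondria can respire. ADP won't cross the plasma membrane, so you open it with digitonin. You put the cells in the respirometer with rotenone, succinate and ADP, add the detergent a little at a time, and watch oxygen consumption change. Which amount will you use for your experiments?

Don't pick the summit. That curve is biphasic, and by its highest point you have added too much. Try several lower doses, each in its own full run with saturating complex I and II substrates. Add ADP and call that rate P. Titrate FCCP and call that E. Subtract residual oxygen consumption from both. If E is higher, you probably left cells closed to ADP. If E is lower, suspect excess detergent, and more still will drag both down. You want the dose where both are high and about equal.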